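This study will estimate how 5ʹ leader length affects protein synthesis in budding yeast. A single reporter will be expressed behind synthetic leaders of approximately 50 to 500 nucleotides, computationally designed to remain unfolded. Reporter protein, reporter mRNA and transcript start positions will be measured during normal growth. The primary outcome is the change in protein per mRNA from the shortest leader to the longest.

Sequence eligibility will be assessed before any regression. Selection against folding can enrich cytosine-rich motifs that repress initiation, and a simple fit would assign their cumulative effect to length.

We will count these motifs in every leader, including junctions. Matching base percentages will not suffice, because expected copy number is approximately length multiplied by the product of the motif's base frequencies. Leaders containing known repressive motifs or upstream start codons will be redesigned. All must share their start codon context and first 45 nucleotides, the latter to control recruitment. Adenine-rich tracts will be recorded as possible mild enhancers, and pairing will be checked across each complete mRNA.

Once transcript starts are verified, protein per mRNA will be plotted against length. An independently designed leader will test for sequence quirks, and a cap-distal hairpin will test dependence on scanning.

A roughly twofold decline will serve as a provisional reference, since its generality across reporters is unknown. A much larger decline, plateau or rebound will trigger a motif search and same-length replacement of suspect segments before interpretation.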